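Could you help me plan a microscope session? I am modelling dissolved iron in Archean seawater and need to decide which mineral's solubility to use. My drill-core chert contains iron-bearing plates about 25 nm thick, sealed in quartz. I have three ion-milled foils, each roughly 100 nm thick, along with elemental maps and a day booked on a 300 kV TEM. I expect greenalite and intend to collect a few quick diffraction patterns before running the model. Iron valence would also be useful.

Your plates are much smaller than the volume of quartz that will diffract with them. Quick exposures leave that quartz crystalline, so it dominates the pattern and rescatters the mineral's beams to g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Deleting known quartz spots leaves these extras behind, and your model could inherit a wrong identification. Quartz amorphizes faster than greenalite, so let the beam destroy its lattice before collecting patterns to index.

1. Calibrate on fresh quartz at 4.26 and 3.34 Å, and photograph any textures you need, since the change is permanent.
2. Measure valence now with a defocused probe, or reserve separate grains. A surviving lattice does not guarantee unchanged iron.
3. Rehearse on a spare plate, because this selectivity is a practical observation without measured dose thresholds. If both phases fade together, switch to low-dose nanobeam diffraction on grains spanning the foil.
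4. Record a starting pattern, then illuminate the plate and all the quartz in the selected area. Begin at normal imaging intensity, condensing gradually if needed, but never to a fully focused probe.
5. Check periodically, and stop when a halo near 4 Å replaces the quartz spots while sharp spots remain. Note flux multiplied by time.
6. Compare patterns at the starting tilt. Mineral spots should stay put, while new ones at 2.97 and 2.53 Å suggest decomposition to magnetite.
7. Tilt the plate edge-on, irradiating any crystalline quartz that enters. Record with a camera length and beamstop position that resolve 0.43 nm⁻¹, and blank the beam between exposures.
8. Index spacings (d = 1/|g|) and angles on several plates. Check composition by X-ray spectroscopy, taking silicon ratios only from grains spanning the foil.

Adopt greenalite's solubility once you find both the 7.2 Å basal spacing and the roughly 23 Å superlattice, since related layer silicates share the former.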